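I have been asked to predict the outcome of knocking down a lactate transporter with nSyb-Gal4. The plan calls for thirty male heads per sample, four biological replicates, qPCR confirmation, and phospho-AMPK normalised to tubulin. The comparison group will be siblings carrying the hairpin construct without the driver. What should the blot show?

Turning this system on does two things at once: it removes a product, and it sets cells making and processing something new. Whenever a switch has effects of its own, an on-versus-off comparison hands them to the target. I remember that sugar used to induce a replacement gene in a bacterial mutant can restore susceptibility to viruses even without the gene. My equivalent of adding sugar is expressing a hairpin, which the siblings never do.

So I expect a stronger band, and could easily blame the transporter wrongly. The direction is something I know from flies, and couldn't have deduced: a neuronal hairpin without any target can give two to three times the usual head phospho-AMPK. RNAi activation may be responsible, though the evidence covers just one driver.

Undriven siblings, driver-only flies and another transporter hairpin would all leave this open. I'll request nSyb-Gal4 crossed to a GFP hairpin with matching vector, site and background, plus two unrelated hairpins. The number I'll report is knockdown over GFP hairpin, with its confidence interval.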